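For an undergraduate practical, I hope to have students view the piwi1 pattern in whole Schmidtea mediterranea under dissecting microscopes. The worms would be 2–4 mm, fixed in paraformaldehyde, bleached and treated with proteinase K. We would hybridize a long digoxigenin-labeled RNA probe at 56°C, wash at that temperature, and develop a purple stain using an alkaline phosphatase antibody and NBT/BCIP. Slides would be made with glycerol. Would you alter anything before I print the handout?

I would leave it alone. Digestion and warm washes are worth replacing when small bleached Schmidtea are stained by hybridization chain reaction (HCR), which uses short DNA probes and fluorescent hairpins. With that chemistry, the depigmentation solution DEEP-Clear S1 outperforms proteinase K at depth, and washing at 23°C instead of 37°C gives about three times as much piwi1 signal.

Your students will be making an enzyme-deposited purple precipitate from a long riboprobe, with no HCR at any stage. Proteinase K is the established way to open the tissue for that probe and its antibody. The hot washes supply the stringency that removes mismatched riboprobe, so they should stay hot.

Have the class digest for your usual time, post-fix, and hybridize and wash at 56°C. They should then block, incubate with antibody, rinse well and watch the color develop, stopping when the stem cell pattern stands out against the unstained pharynx and head tip. Finish in glycerol, and print the handout as it stands.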